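A toxicologist naturally assumes that cells which absorb a drug and survive have shown it harmless. But liver cancer cells living on glucose can withstand liver-damaging antisense drugs, probably because they scarcely need their mitochondria. Galactose forces that need and exposes the injury.

Microbiologists can be fooled too. A compound that blocks fatty acid production may leave Cryptococcus growing in air, yet stop it under the carbon dioxide found in tissue, possibly through membrane changes. Each standard test spares the cells a relevant pressure.

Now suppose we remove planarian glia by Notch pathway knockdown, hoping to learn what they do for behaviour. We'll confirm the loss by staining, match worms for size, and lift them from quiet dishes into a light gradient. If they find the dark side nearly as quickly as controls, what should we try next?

Notice that nothing here taxes the animal, and lost reserves go unseen until something draws on them. Quiet dishes are our glucose and our room air. With perhaps little transmitter for glia to clear, we'd underrate them and abandon a useful knockdown.

So make the nervous system work. Glia-depleted worms that pass when rested can be late, or never arrive, after 20 minutes of continuous shaking under direct light. Use 50 to 100 rpm, at a setting that leaves spare controls performing normally. Assay for five minutes beforehand and again immediately afterwards, then ask whether the knockdowns have lost more ground than the controls.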